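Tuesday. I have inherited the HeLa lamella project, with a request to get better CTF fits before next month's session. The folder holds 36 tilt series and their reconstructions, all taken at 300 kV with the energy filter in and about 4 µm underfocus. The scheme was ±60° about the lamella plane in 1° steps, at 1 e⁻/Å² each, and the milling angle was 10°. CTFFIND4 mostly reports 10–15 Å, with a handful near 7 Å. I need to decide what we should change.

These images look grainy, so my first instinct is to expose them longer. But I have to ask which output that would improve. From around 1 up to 9 e⁻/Å², dose buys a higher confidence score on untilted lamella images, while the fitted resolution stays about the same. That number goes with local thickness. It makes physical sense to me, since a deep slab contains a spread of defocus that could smear away the outer rings at any exposure. So the change to try is at the FIB.

First I will pull the image that is flat to the lamella from each series. That means a stage angle about 10° from zero, and I must check the sign. Score and fitted resolution get separate columns.

Then I will measure thickness in side views of all 36 tomograms and plot fitted resolution against it. Are the 7 Å cases the thin ones? At this low dose I expect plenty of scatter.

From the plot I will take the thickness corresponding to about 8 Å and use it for polishing and for picking positions. Until then I will pencil in 180 nm as a maximum, remembering that this is a rule of thumb for averaging and no proven CTF boundary.

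A correlation does not promise a gain, so afterwards I need to see both thinner tomograms and longer fits. Any comparison between doses has to pair areas of equal thickness. I also cannot assume that the high tilts are indifferent to dose.

The increment is a separate decision. I will propose 3°, giving 120/3 + 1 = 41 images at roughly 3 e⁻/Å² from the same total. Patch-tracking residuals may rise somewhat, but ribosome matching should hold and refined averages should benefit. Scores will climb with that change alone, and I must not report that as finer resolution.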